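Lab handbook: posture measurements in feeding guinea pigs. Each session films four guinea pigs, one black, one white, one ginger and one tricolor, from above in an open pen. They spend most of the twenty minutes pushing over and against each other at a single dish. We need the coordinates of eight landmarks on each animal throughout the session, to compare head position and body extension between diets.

1. Confirm that all four animals stay in view and can be recognized on screen. Their coats will be the network's cue to identity. Give look-alikes small colored marks before filming.

2. Create a DeepLabCut project with `multianimal=False`. This choice matters most. Multi-animal mode has to detect points, assemble bodies and link them across frames, so at a crowded dish it loses points and swaps animals. Extra labeling barely helps. Single-animal mode returns every named point in every frame.

3. List each landmark once per animal: `black_nose`, `white_nose`, `ginger_nose` and so on, making 4 × 8 = 32 parts. The names now carry identity, so nothing needs assembling. Keep skeleton links within each animal.

4. Label all four animals in every chosen frame, and include plenty of jostling, because the network needs examples of overlapping bodies.

5. Hand-label separate crowded and uncrowded test scenes, since easy frames can conceal failures at the dish. Add about 200 training frames per round until test accuracy levels off.

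6. Score by target match, which is correct points divided by all hand-labeled points. A correct point has the right animal and landmark and lies within a preset distance. Also calculate prediction match, correct points divided by predicted points, but do not choose by it, because it overlooks omissions.

7. Tally misplaced points, wrong landmarks and wrong identities separately, because this setup can increase the first two. Flag sudden jumps and impossible body lengths.

8. Delete an animal's coordinates whenever it is lifted out, because predictions continue in its absence. Multi-animal mode may be better if you add shelters, or if a wrong point costs more than a gap.

The evidence is limited and comes mainly from mice in DeepLabCut 2.2.3, so score both modes on your test scenes before processing a cohort.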